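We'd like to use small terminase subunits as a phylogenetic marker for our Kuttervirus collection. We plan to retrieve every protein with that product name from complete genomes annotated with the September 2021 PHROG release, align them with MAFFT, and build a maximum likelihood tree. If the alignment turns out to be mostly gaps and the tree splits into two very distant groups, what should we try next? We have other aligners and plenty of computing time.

Look at how the sequences get into the set: they need only share a name. Names are handed down from reference families, and a convincing match to a family doesn't verify its description. One misnamed family can thus add a whole block of unrelated sequences, which software will still try to align.

Your two groups could be two different proteins, and you might mistake their separation for an ancient terminase duplication. The likely intruder is phrog_800. That release calls it "terminase small subunit", but it is probably a deoxynucleoside kinase. In Kuttervirus it occurs in addition to the usual terminase pair, far away among nucleotide metabolism genes, and it matches kinase structures. Its activity remains an inference.

Before changing aligners, mark each tip with its family number and see whether individual genomes appear in both groups. Locate each gene, and search both groups' profiles against pdb70, considering well covered hits above 80% probability and below an E-value of 1e-3. If the extra copies show that kinase match and neighbourhood, let this evidence outweigh their PHROG scores. Rename them "putative deoxynucleoside kinase", keep a record of the old label and release, and rebuild the tree using only the small subunit beside each large subunit.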